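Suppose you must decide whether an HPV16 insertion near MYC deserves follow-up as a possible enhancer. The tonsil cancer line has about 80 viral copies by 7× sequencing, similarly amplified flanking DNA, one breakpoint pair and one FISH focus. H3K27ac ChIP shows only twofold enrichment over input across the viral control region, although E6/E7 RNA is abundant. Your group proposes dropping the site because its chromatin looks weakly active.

Question 1. Does the weak enrichment justify dropping the site?

No. Viral enrichment is averaged over every copy in the cell, and silent copies elsewhere would dilute an active site. An array consisting solely of virus has only two host junctions, so it can be absent from a shallow breakpoint map. Neither a lone focus nor matching amplification rules it out. Its frequency in tumors is unknown, so this line needs its own check.

Question 2. How would you establish what the site contains?

Work from matched passages. Calculate total copies as ploidy × viral depth / baseline depth, and flanking copies likewise, less the unamplified alleles.

The decisive step is to split that total. Hybridize Southern blots with a viral probe, using a noncutter to detect episomes and a single cutter to distinguish repeats. Head-to-tail copies and episomes yield 7.9 kb bands. The predicted junction bands' fraction of the signal, f, puts about 80f copies in alternating repeats.

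Then classify roughly a hundred virus-positive fibers on combed, counterstained DNA with contrasting viral and flanking probes, retaining those without flank. Count alternating signals, and size continuous tracts as micrometers × calibration (about 2 kb/µm) / 7.9 kb. Use the top counts because molecules break, although the longest may represent few cells. Compare the alternating count with 80f and the flanking estimate. Do not substitute fiber percentages for f.

Question 3. What should determine the follow-up decision?

It should rest on evidence specific to the site. If f were one quarter and the other copies sat at a background enrichment of 1, then 2 = 0.25 × E + 0.75 × 1, making the site's enrichment E fivefold. Their silence is only an assumption, so measure ChIP/input in junction-spanning fragments and flanking DNA, and compare fusion transcripts with total E6/E7 RNA. Strong local acetylation and substantial fusion expression would favor keeping the site.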